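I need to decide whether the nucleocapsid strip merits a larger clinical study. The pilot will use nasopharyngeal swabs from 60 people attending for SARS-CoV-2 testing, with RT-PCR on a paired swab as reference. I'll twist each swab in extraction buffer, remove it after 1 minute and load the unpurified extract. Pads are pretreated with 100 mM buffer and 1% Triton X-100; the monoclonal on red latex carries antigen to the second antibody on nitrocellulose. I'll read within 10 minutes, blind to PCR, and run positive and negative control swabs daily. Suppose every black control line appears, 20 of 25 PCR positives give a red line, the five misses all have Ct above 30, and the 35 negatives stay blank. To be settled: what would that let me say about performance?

Taken at face value, sensitivity against PCR would be 80% (20/25; 95% interval roughly 60–93%) and specificity 100% (35/35; lower limit about 90%). The strip would have detected every infection with Ct of 30 or below, missing only those with little viral RNA.

Could mucus, blood or nasal sprays in the crude extract have distorted this? They would need to block flow, suppress binding or stick latex to the test line. Every control line appeared, so the strips ran, and 35 real negative specimens gave no false signal. Appreciable masking should also cause some misses at lower Ct, whereas these fall exactly where an antigen test normally runs out of sensitivity. Any slight effect of the specimen is already included in the figures, as it would be in routine use.

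The straightforward reading holds. I could report high specificity and good detection at higher viral loads, with a negative strip not excluding infection. That merits the larger study, sized to narrow both intervals and report sensitivity by Ct band.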